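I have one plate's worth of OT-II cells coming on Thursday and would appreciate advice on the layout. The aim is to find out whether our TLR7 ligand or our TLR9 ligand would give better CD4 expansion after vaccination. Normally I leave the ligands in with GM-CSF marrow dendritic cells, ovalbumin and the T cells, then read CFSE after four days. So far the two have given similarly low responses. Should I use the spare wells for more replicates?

Spend them on inhibitors, since replicates would only measure suppression more precisely. Both ligands induce prostaglandin E2 alongside nitric oxide, so inhibiting NO synthase alone achieves little. From plating, give each condition solvent, L-NMMA (40 μM), indomethacin (10 μM), or both, and normalise to matching ovalbumin-only wells. The combination reveals hidden stimulation, but its winner need not be the better vaccine adjuvant. Also check which ligand gives less suppression, nitrite and prostaglandin E2 in solvent wells. That one may expand cells better in mice, a weakly established link you should test around day eleven after immunisation.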